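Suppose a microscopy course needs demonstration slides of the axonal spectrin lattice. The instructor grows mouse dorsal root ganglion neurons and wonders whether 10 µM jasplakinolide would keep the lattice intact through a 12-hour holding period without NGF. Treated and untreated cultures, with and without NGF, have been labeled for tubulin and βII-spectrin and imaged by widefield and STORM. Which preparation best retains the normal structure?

Ranking slides by their clearest rings would miss absent lattice. Model the signal as S(x) = M(x)P(x), where M is one wherever spectrin remains, zero elsewhere, and P describes its pattern. Withdrawal disorders P without changing M. This dose largely preserves P but zeroes M in patches.

Two unknowns require two measurements. Average M along tubulin-selected axons: occupancy = spectrin-positive length / total length. Estimate order from the autocorrelation C of occupied stretches: amplitude = C(190 nm) − C(95 nm). Sample distally, because P appears weak proximally even in health. Evidence is limited, so check both location and drug effects in fed cultures.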